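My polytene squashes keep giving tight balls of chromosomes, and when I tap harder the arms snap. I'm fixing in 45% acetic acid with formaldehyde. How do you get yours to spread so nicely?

Tight balls and brittle arms usually mean overfixation, so shorten the formaldehyde step first. Try 30 to 60 seconds in fresh 3.7% formaldehyde in PBS with 1% Triton, then two minutes in 45% acetic acid alone. Compare a few times side by side, including an acid-only control.

Use one or two pairs of glands, trimmed of fat, in about 15 µl under a siliconized coverslip. Tap lightly while it can still move slightly, since flowing liquid opens the arms. Check under phase contrast, and only then blot and press straight down.

If the acid-only control also spreads badly, suspect the larvae. Grow them uncrowded at 18°C with extra yeast, and pick fat, wandering third instars.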